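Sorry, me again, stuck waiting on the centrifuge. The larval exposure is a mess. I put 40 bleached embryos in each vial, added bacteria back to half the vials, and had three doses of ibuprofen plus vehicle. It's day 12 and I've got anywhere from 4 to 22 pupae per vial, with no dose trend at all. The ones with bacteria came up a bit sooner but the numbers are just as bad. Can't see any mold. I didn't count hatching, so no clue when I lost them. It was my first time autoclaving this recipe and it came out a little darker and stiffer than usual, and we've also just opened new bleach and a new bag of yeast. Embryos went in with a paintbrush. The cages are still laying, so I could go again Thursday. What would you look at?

I'd look first at whether the embryos hatch. Poor, scattered yields across vehicle, drug and recolonized vials suggest early losses from something they all shared. Fresh bleach can be much stronger than an old bottle, and dechorionated embryos are easily crushed or dried on a brush. Next comes the food, since darker and stiffer suggests overheating and water loss, which is hard on new larvae. The yeast is least likely, and faster development with bacteria is normal.

Before Thursday, put 50 embryos on each of three agar plates: unbleached, bleached and brushed, and bleached and pipetted. Count hatching at 30 hours, expecting roughly 80% or better. If both bleached groups are low, check the bottle's strength, use about 2.5% hypochlorite for two minutes and rinse well. If only the brushed group is low, pipette in sterile PBS with a trace of Triton to stop sticking. If all are low, refresh the cages with young, well-mated flies.

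Also put 20 untreated, newly hatched larvae on both autoclaved and ordinary food, and compare growth after two days. If the autoclaved food does worse, run smaller volumes for 15 to 20 minutes at 121°C, unload promptly and replace lost water with sterile water.

On Thursday, plate spare embryos for a hatch count. If your vehicle is DMSO, keep it to 0.25% or less and include solvent-free vials with and without bacteria, since germ-free adults can tolerate it poorly, though that may not hold for larvae. If yields stay erratic, hatch embryos on sterile agar and load counted larvae.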